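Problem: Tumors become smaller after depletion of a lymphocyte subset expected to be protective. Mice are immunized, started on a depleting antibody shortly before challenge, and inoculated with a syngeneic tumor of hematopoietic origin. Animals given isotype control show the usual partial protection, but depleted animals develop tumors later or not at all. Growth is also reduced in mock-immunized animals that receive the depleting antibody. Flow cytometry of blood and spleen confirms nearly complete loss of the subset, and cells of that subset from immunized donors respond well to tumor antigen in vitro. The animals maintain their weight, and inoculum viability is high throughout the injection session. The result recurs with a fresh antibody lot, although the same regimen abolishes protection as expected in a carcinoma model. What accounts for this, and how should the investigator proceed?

The tumor most likely expresses the antigen recognized by the depleting antibody and is being eliminated along with the host subset. Hematopoietic tumors often retain lineage markers such as CD4, CD8 or NK1.1. Direct targeting explains both the benefit in mock-immunized mice and the expected result in the carcinoma, which lacks the marker.

The main alternative is that the subset includes cells that favor this tumor, particularly regulatory T cells if the antibody is anti-CD4. Toxicity, poor inoculum and a faulty lot are already effectively excluded.

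The investigator should proceed as follows:

1. Stain the tumor with the depleting clone, using both cultured cells and tumors from untreated animals. Samples from treated animals can appear negative through epitope masking or selection of antigen-loss variants.

2. Compare antibody and isotype in hosts that lack the subset, such as Rag knockouts for T cells. Continued suppression shows that host subset depletion is unnecessary. A negative killing assay in culture would not exclude direct targeting, since clearance usually requires Fc receptor-bearing cells.

3. Delete the marker from the tumor and confirm comparable baseline growth, using a pool or several clones. Then repeat the experiment with immunized and mock-immunized mice, each given antibody or isotype. The unexpected benefit should disappear, and depletion should now abolish protection if the subset is required.

4. If editing is impractical, use genetically deficient hosts or deplete through a marker absent from the tumor. Transfer of negatively selected cells from immunized donors can separately test whether they confer protection. Earlier dosing alone is unreliable because antibody persists.

5. If the tumor is marker negative and suppression requires the host subset, investigate a suppressive or growth-supporting population. For CD4 cells, selective regulatory T cell depletion in Foxp3-DTR mice is a suitable test.

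Until then, the subset's protective role remains unresolved, since the in vitro response establishes only that it recognizes tumor antigen.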